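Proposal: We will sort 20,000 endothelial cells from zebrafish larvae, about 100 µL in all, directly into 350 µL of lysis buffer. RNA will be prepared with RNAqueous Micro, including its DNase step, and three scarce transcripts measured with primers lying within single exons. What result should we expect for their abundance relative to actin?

Review: Dilution of the lysis buffer is the obvious worry, but the sorted volume is well below the buffer volume. My concern is that a purification step is being credited with success simply because it is included. Any impurity that outlasts such a step, and registers in the assay, is counted as product, with the greatest distortion where product is scarcest.

These primers also copy genomic DNA, so I would expect any error to be upward, making silent genes look faintly active.

In small embryo preparations, the RNAqueous DNase is insufficient, and even a repeat digest leaves some DNA, whereas the RNeasy Plus Micro gDNA Eliminator column alone removes nearly all. This is unexplained, and needs confirming in sorted cells. Please start with RNeasy, and test 2 ng of RNA without reverse transcription, including no-template controls. Assay an ordinary gene and a multicopy repeat, since the repeat detects what the gene misses. If both amplify, add a heat-labile double-strand-specific DNase and test again.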